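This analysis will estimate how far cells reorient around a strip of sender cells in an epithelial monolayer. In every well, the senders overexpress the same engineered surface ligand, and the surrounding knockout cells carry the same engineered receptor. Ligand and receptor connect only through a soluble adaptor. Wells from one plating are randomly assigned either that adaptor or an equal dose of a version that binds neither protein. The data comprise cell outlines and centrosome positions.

Comparing two groups can exaggerate range when only one carries the overexpressed transgene, because expression may shift distant cells without any signalling. Such designs need the transgene in a background lacking its binding partner, together with a separate baseline for that background.

In this design, both arms contain identical cells expressing identical constructs, and the comparison wells cannot form the bridge. Any effect of overexpression alone is already present on both sides and cancels. We will therefore compare the arms directly, without additional cell lines.

An analyst unaware of treatment will assign each cell to a row by counting outlines from the strip. Polarity will be calculated per row and well as the number of cells facing the strip, minus the number facing away, divided by all cells scored. For each row, we will report the difference between arms and its 95% confidence interval, treating wells as replicates.

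The range will be the outermost responding row for which all nearer rows also respond. Wide intervals beyond that row will be reported as leaving weak effects unresolved.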